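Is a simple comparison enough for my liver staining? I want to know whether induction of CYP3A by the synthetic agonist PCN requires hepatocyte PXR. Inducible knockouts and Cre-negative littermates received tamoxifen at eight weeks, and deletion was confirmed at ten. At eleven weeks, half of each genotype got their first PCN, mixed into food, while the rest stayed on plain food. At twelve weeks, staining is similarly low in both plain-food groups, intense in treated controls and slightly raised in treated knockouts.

Yes, the ordinary comparison answers your question.

Inducible knockouts can mislead when a ligand in the food has already switched the target on before the receptor is removed. Expression from that earlier period may hang on for weeks, making the receptor seem dispensable. In that situation you would have to withhold the ligand, delete, and then feed it again.

Your mice first met PCN a week after deletion was confirmed, so there was no earlier PCN response to carry over. The low staining on plain food agrees with that. You have no need for a special rearing diet or another cohort.

Quantify all four groups with the same imaging settings, sampling equivalent zones of the liver lobule. Within each genotype, subtract the plain-food mean from the PCN mean. Then calculate dependence as 1 − (knockout difference / control difference), with a confidence interval that treats each mouse as one replicate.

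Your description suggests that most of the induction requires hepatocyte PXR. Before assigning the small remainder to another pathway, see whether it sits in occasional cells that escaped recombination.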